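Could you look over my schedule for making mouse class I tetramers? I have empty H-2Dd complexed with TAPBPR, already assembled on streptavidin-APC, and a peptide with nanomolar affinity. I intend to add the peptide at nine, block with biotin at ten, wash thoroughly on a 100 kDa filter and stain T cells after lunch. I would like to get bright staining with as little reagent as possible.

That single hour between nine and ten is too short for TAPBPR-bound H-2Dd, even with a nanomolar binder. Chaperone will still be attached, and your filter only clears the released fraction. Expect to need roughly two to three times as much tetramer, although evidence across peptides is thin, so titrate yours. Start the evening before, adding tenfold molar peptide over monomer, and leave it at 4 °C overnight. Block, wash and compare with a no-peptide sample by SDS-PAGE. Stain once the 45–50 kDa TAPBPR band has vanished, and load longer otherwise.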